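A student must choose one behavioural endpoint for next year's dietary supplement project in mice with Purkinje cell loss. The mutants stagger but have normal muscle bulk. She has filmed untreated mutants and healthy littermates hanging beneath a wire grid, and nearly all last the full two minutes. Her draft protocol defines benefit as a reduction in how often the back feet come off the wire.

**What could go wrong with her endpoint?**

It could reject a helpful supplement. Healthy mice climb and hang by their forelimbs far more often than ataxic mice, which cling and pause.

**What should she score?**

Working blind, she should count hindlimb releases with the forepaws holding as provisionally favourable, and pauses of about 1 s or longer as unfavourable. Missed grasps and falls are tallied separately.

**What must precede her choice?**

Because evidence is limited, she should check within each genotype that more releases accompany fewer beam missteps.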